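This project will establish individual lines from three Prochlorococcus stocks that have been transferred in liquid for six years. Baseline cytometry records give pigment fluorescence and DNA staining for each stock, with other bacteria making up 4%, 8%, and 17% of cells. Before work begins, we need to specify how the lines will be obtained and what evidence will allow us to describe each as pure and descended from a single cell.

Lines will come from filter plating, since liquid dilution deprives cells of heterotroph support and pour plates probably let contaminants swim to colonies. Live Henriciella will be embedded at 100,000 cells/mL in 0.3% seawater agarose containing Pro99 nutrients, 1 mM fresh sulfite, and 6 mM bicarbonate. A newly overlaid 0.2 µm filter will receive twelve 10 µL spots at 125, 250, or 500 cells/mL. No plate will be sealed until every spot is completely dry, because residual liquid lets contaminants spread.

Clonality will be assessed at four to six weeks. For each dilution, we will calculate λ as concentration times volume, then compare mean colonies per spot with λ and the empty fraction with exp(−λ). A large colony shortfall will be reported as uncertain single-cell origin.

We will pick many colonies from the most dilute spots. Purity will require marine broth that stays clear for three days and no SYBR-positive cells lacking chlorophyll, with staining repeated after expansion.

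Some stocks may fail. Where only undiluted spots or pour-plate controls grow, we will substitute another helper.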